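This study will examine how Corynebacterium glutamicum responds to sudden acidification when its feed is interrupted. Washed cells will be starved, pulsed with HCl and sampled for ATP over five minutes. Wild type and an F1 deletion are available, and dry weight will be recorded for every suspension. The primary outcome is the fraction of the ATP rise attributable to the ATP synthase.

We will add an FO deletion and divide every starved batch among acid, mock and 5 mM glucose treatments. A flat F1 trace alone is ambiguous, because that mutant may also lose substrate-level ATP production, while a competent FO deletion may still respond to acid. Whether this occurs in Corynebacterium must be checked.

Only mutants with normal glucose responses will serve as background. Their mock-corrected acid rise per biomass will be subtracted from wild type's as a provisional estimate, with any residual reported as unexplained. If neither qualifies, no fraction will be calculated.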